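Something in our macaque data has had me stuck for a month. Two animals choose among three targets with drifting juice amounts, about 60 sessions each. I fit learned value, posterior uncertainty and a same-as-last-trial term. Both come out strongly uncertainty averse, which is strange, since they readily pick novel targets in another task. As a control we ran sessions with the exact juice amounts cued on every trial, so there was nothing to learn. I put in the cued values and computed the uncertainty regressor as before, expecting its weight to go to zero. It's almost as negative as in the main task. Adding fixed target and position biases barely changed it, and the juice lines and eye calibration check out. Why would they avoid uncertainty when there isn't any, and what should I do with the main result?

They probably aren't avoiding uncertainty. Your regressor grows while a target goes unchosen, so it also encodes choice history. A habit of revisiting recent targets, lasting beyond your one-trial term, would give a negative weight even with cued amounts.

Add an exponentially decaying choice trace with fitted decay, separately for target and position if they dissociate. Fit the cued sessions first, where the uncertainty weight should collapse toward zero. If it doesn't, add recent rewards, since past juice may still attract them.

Then fit both tasks jointly for each animal, testing for an extra uncertainty weight during learning, with shared and then separate trace parameters. Check by simulation that trace and uncertainty are separable. Hold the aversion claim meanwhile. If they aren't separable, use forced samples or differing drift rates to vary uncertainty experimentally.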